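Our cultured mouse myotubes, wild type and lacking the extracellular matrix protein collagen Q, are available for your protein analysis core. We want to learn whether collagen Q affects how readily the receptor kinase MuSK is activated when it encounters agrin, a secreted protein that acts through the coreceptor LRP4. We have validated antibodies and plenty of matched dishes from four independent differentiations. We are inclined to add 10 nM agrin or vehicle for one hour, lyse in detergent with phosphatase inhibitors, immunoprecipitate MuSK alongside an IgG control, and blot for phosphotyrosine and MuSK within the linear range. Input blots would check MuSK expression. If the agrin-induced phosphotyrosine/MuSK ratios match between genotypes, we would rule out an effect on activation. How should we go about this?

Equal ratios would show that the total MuSK pool carries similar phosphorylation after one hour. Is that the same as being equally easy to activate? I can set aside the ordinary technical worries, since phosphatase inhibitors, an IgG control, linear detection and four differentiations cover them reasonably well.

Which MuSK molecules actually encounter agrin? Only those at the surface do, and receptors continually move through synthesis, delivery, internalization and recycling. Detergent lysis pools them all. Collagen Q associates with the MuSK–LRP4 complex, and its loss can lower surface MuSK, which input blots would not necessarily reveal. Suppose that wild-type cells expose 60% of their MuSK and activate a third of it, while mutants expose 30% and activate two thirds. Both give 20% overall, despite a twofold difference in the response of accessible receptors. A match could therefore conceal the very effect being sought.

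Could the dose hide a difference too? Neural agrin acts at subnanomolar concentrations, so 10 nM is probably near saturation. Half-maximal responses at 0.1 and 0.5 nM would give about 99% and 95% of maximum, which a blot cannot distinguish. By one hour, phosphorylation also reflects a balance with dephosphorylation and receptor removal, so a slower start may have caught up.

Might agrin made by the myotubes themselves confuse matters? Muscle agrin lacks the insert needed for potent MuSK activation, and the vehicle dishes capture basal phosphorylation, so I would dismiss that.

I am confident that matching ratios in the proposed experiment would not rule out an effect, though I cannot say whether one exists. Keep your controls and make two changes. First, measure surface MuSK by membrane-impermeant biotinylation of chilled, matched dishes at the time of agrin addition, and express induced phosphorylation relative to that pool. Second, use an agrin series extending well below saturation, read early, at around 15 minutes. Only if those surface-normalized curves agree within tight intervals would I conclude that collagen Q has little effect on activation.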